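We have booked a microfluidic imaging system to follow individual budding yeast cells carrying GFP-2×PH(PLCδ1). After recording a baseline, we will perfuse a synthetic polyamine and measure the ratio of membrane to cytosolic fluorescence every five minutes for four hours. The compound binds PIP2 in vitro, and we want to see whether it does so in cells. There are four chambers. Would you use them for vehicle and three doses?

I would use them for two strains, each given vehicle or one tolerated dose. One should express galactose-inducible myristoylated p110α, a PI3K that consumes part of the PIP2 pool, and the other its kinase-dead version.

With a full pool, all three doses could yield flat traces even if your polyamine works. The tandem PH domain probably outcompetes such compounds, and frequent imaging cannot recover a displacement that never happens.

Grow the cells in raffinose and induce with 2% galactose, starting with five hours. Before perfusing compound, adjust induction so that the active strain retains a clear but reduced membrane signal throughout a vehicle run. The CAAX-anchored enzyme strips too much.

For each strain, calculate the vehicle ratio minus the treated ratio at matched times, across at least three runs. A greater difference with active enzyme supports reduced PIP2 availability. Back this up on galactose plates, where reporter-free cells with the weaker, soluble p110α should be more sensitive than kinase-dead cells.

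Only neomycin underpins this design, and a stronger binder might displace the probe unaided. Your kinase-dead chambers will show that. To distinguish binding from lipid loss, assay total PIP2.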